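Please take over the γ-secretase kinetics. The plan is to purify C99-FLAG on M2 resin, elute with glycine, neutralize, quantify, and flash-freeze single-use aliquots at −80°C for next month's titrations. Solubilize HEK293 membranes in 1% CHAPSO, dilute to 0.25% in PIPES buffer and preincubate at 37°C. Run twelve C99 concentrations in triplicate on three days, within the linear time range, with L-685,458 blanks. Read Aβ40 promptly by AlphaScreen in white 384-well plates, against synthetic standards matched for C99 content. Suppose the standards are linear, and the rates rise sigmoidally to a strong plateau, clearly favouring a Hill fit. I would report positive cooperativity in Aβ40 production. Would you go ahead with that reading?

A Hill fit describes the shape of a curve, so its meaning depends on whether both axes can be trusted. The product axis is well protected. Linear standards matched for C99 argue against bead saturation or antibody competition, provided the samples fall within their range. Inhibitor blanks account for signal unrelated to γ-secretase activity, and linear time courses make progressive enzyme decay or substrate exhaustion unlikely.

The substrate axis is less secure. C99 is quantified before freezing, yet it is a hydrophobic, aggregation-prone membrane protein that will have undergone acid elution, neutralization, storage and thawing. Single-use aliquots prevent repeated damage without showing that the first thaw yields monomer. It then enters 0.25% CHAPSO, roughly half the critical micelle concentration of the pure detergent, where its solubility depends heavily on membrane lipids and any detergent accompanying the stock.

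Losing a constant fraction of C99 would only shift the apparent Km. Concentration-dependent loss is the real concern. Saturable adsorption to plastic would remove proportionally more substrate at the bottom of the series, while aggregation would cap the available substrate at the top. Together these could give an ordinary enzyme a sigmoidal curve with a strong plateau. The synthetic standards would remain linear because they need no cleavage, and all three days could agree because they share the same handling. True cooperativity remains possible, but with one catalytic site per complex it requires an additional mechanism that this fit cannot establish.

I would report only an apparent sigmoidal dependence on added C99 until one check is done. Compare thawed material with fresh, size-exclusion-purified C99 in identical final buffer, plotting rates against the soluble, unaggregated concentration measured under assay conditions. Sigmoidicity that persists would make cooperativity much more credible. An artefact is not certain, but I am confident that the present controls cannot exclude one.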